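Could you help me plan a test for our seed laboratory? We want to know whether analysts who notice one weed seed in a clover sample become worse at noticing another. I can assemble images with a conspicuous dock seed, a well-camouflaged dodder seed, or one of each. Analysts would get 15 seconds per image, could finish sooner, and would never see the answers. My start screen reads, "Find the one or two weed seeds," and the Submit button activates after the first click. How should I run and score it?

Change the start screen and the button before anything else. Both tell analysts that a first weed seed is certain and a second is optional. They will hunt doggedly for a lone dodder seed, yet still stop early after finding dock. Since lone seeds provide your baseline, the measured deficit could grow severalfold with hardly any change in how often both are found. That size rests on limited laboratory evidence from timed searches, so treat it as rough.

1. Use the wording, "A sample may contain zero, one or two weed seeds. Mark any you find, then submit." Keep Submit active from the outset, and remove any promise from the spoken briefing. Include some clean samples so that the statement is honest.

2. From each two-seed image, make one copy with the dock replaced by clover and another with the dodder replaced. Put the three versions in different blocks.

3. Score each analyst's subsequent search miss effect as P(dock found alone) × P(dodder found alone) − P(both found when together). The product is what you would expect if the two detections were independent.

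4. Try the task on a few people first. On single-seed images, compare total search time for misses and hits, entering timeouts as 15 seconds. Similar times suggest that people will declare a sample clean. If misses crowd against the deadline and clicks on clover are common, they probably still feel obliged to find something, so inspect the wording and interface again. Do not rely on a short practice with answers to cure this.

5. Record the instructions verbatim, and present both single-seed rates and the two-seed rate. If junior and senior analysts differ, see which rate is responsible before concluding that either group is worse at second seeds.

I would retain the promise only if the real job guaranteed a weed seed. Your incoming samples can be clean, so the test should allow for that too.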